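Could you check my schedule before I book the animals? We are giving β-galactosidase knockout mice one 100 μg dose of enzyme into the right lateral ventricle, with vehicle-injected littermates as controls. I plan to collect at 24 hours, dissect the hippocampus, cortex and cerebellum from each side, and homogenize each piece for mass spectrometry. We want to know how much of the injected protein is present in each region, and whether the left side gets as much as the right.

Keep your 24-hour collection. Enzyme injected into a ventricle can be detected across the brain within a day, so this is a reasonable time to compare regions.

A longer wait is needed when the aim is to show activity inside neurons by staining after a single dose. That signal takes about two days to appear in the hippocampus, and earlier sections, stained mostly around vessels, can be mistaken for failed delivery. You are measuring the amount of protein in homogenates. Enzyme counts toward that total whether it lies beside a vessel, between cells or within a neuron, so your readout does not have to wait for neuronal accumulation.

Perfuse all animals at the same interval after dosing, dissect along consistent boundaries, and clean your tools between pieces. Quantify peptides specific to the enzyme, normalize to tissue weight or total protein, and use the vehicle group to establish background. Then compare left with right within each mouse, and report the values as regional enzyme content at 24 hours.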